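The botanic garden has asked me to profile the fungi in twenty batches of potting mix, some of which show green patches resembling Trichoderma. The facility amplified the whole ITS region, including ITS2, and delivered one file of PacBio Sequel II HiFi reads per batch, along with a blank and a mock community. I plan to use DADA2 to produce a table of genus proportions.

These are HiFi reads, each a consensus of repeated passes around one molecule, covering the entire amplicon. That settles how I should treat them.

Trichoderma would worry me in paired Illumina ITS2 data. There, quality can collapse midway through a particular taxon's reads, and the bad tails cause failures in filtering and merging unless a sliding window removes them first. My reads have no cycle-by-cycle decay and no mates to merge. Window trimming would only risk chopping complete sequences at an isolated weak spot, so I'll follow the ordinary long-read workflow.

1. I'll run removePrimers with the forward primer, the reverse complement of the reverse primer and orient=TRUE, so that all retained reads are complete and face the same way.
2. I'll look at the length distribution, then run filterAndTrim with truncLen=0, maxN=0, minQ=3 and maxEE=2. Length limits will stay broad because ITS length differs among fungi.
3. I'll dereplicate, run learnErrors with errorEstimationFunction=PacBioErrfun and BAND_SIZE=32, and inspect the fitted error plots.
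4. I'll denoise with dada at the same band size, build the sequence table and remove chimeras with removeBimeraDenovo.
5. I'll assign taxonomy against UNITE, sum counts by genus and divide by each batch's fungal total, keeping unassigned fungi as their own category.
6. As on any run, I'll tabulate the reads remaining at each stage, examine the blank for contaminants and confirm that the mock's members appear. If the mock was mixed by DNA mass, I expect only approximate proportions, because genome sizes and ITS copy numbers vary.

Then I'll set the results beside the garden's record of which batches had green patches and send the table, explaining that its values are shares of reads and do not directly measure biomass.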